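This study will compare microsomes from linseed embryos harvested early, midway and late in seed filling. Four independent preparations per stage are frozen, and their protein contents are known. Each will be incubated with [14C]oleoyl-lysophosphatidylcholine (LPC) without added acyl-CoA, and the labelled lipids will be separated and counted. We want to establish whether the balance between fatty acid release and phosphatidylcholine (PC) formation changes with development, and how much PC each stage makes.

Dose each preparation at or just below its own measured LPC content. A large excess can redirect label from PC towards free fatty acid. Because the native pool may change during seed filling, one generous dose for all samples could obscure a developmental difference or create one.

The pool will be measured before any labelling. We will isolate LPC by TLC and quantify its methyl esters by gas chromatography with an internal standard. Content in nmol/mg multiplied by protein per tube defines E, from which we will set the added amount, A. The safflower value of about 14 nmol/mg will serve only for ordering material. Weak signals will be remedied with higher specific activity.

Incubations will be sampled across 15 minutes at 30 °C. Since the high-dose shift rests on sparse evidence from one tissue, each stage will also be assayed at 0.5, 1, 2 and 5 times E.

Plates will be developed halfway in chloroform/methanol/acetic acid/water (90:15:10:3), dried, and developed fully in heptane/diethyl ether/acetic acid (70:30:1). Diacylglycerol will be counted as a probable product of new PC, since faster onward conversion would otherwise resemble weaker transacylation.

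The primary outcome will be T/(T + H), where T is counts in PC plus diacylglycerol and H is counts in free fatty acid. Stages will be compared with preparations as replicates.

The secondary outcome, PC formed, will be estimated as T/(2S), with S = stock specific activity × A/(A + E) for each preparation. This avoids a roughly twofold underestimate and assumes that added and native LPC mix and react alike.

Phospholipase A2 digestion will test the route. Near-equal label at both positions will support transacylation, while about 90% at sn-1 will indicate residual acyl-CoA. Parallel tubes with choline-labelled LPC should yield labelled PC and glycerophosphocholine, and labelled phosphocholine will flag possible phospholipase C activity. Conclusions will be restricted to partitioning in isolated membranes.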